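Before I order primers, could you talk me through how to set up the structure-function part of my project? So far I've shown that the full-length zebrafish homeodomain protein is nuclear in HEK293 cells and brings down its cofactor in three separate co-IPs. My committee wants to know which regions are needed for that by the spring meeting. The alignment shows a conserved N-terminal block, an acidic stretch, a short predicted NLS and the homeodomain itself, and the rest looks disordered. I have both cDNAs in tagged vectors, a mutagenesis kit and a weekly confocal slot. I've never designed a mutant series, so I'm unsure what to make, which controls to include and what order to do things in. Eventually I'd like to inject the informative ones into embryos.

Make a small series in one batch, then check expression, localization and binding, in that order. I'd start with separate deletions of the N-terminal block, acidic stretch and homeodomain, plus a mutant changing the predicted NLS's basic residues to alanine. Add two overlapping halves of the protein to test sufficiency and cover the disordered regions. Use AlphaFold to place boundaries a few residues outside folded elements.

Build the series, including a wild type reference, with an SV40 NLS beside the tag. Homeodomains often contribute to import, and a cytoplasmic mutant could fail the co-IP despite an intact binding site. Make the NLS mutant without that addition too, to test the prediction. Also change the conserved homeodomain asparagine 51 to alanine, which impairs DNA binding while preserving the fold.

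Rescue of the NLS mutant won't show that the motif serves only for import, because the similar SV40 sequence might replace it in binding, even from a distant site. If yours is a monopartite K(K/R)X(K/R) signal, make two mutants without added NLS, changing only X, which importin usually tolerates, to alanine and to a milder residue. One that stays nuclear but loses the cofactor implicates the motif beyond import. If both still bind, the question stays open, since the basic residues could do both jobs.

For deletions, back-to-back primers flanking the region work well if your kit supports them. Check the frame, keep the start codon, make sure no stop precedes a C-terminal tag, and sequence each whole insert.

Blot for size and expression, adjust DNA amounts to match levels, and image the set with DAPI in one confocal session. Then run your established co-IP three times, always with wild type, empty tag vector plus cofactor, and inputs. Include Benzonase to reduce DNA bridging, testing it on wild type first, and normalize cofactor signal to recovered bait. A region is required if its mutant is expressed and nuclear but consistently loses binding. If no single deletion does, the halves will guide you toward redundant or disordered sites.

Allow about a month for cloning and six weeks for testing, then refine any hit with alanine substitutions. Those subtler mutants are best for embryos. Move them into pCS2+ for capped mRNA, and titrate wild type first, at roughly 10 to 200 pg per one-cell embryo, so that you compare mutants at an informative dose.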